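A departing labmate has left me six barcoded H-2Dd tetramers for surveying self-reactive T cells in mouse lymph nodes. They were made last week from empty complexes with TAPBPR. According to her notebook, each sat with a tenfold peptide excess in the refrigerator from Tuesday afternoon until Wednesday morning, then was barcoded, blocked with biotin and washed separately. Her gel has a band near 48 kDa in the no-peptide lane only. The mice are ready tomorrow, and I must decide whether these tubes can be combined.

What would stop me from pooling them is chaperone still sitting on the tetramers. That happens when empty H-2Dd gets only an hour or so with peptide, since even a tight binder is slow to push TAPBPR off. Filtration leaves the bound protein behind, so half-maximal staining takes something like two to three times more reagent. In a mixture, TAPBPR could also move peptides between differently barcoded tetramers.

Tuesday afternoon to Wednesday morning in the refrigerator is an overnight load at 4 °C, though, and she used the right peptide excess. Her gel confirms that it worked. The band near 48 kDa is where TAPBPR belongs, and it is absent from all six loaded samples. Further incubation or washing would only cost me time and material.

I will combine the tubes and stain tomorrow with our normal controls, including an irrelevant-peptide tetramer. The pool will stay at 4 °C, and I will label it to expire three weeks from the day she made the preparations.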